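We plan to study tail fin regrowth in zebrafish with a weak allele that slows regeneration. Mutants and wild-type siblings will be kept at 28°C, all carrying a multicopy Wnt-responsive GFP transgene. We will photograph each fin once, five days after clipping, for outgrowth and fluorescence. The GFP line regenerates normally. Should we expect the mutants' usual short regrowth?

Light damage is what most people would ask about, but a single final photograph can't affect the preceding growth. I'd look instead at the fact that every fish regenerates with your measuring tool inside its cells.

Such tools can push on the process being watched, and a design with no unlabelled group can't reveal it. In the mouse dentate gyrus, heavy expression of a slow calcium indicator makes neurons more excitable, so the activity being imaged is partly the indicator's doing.

Your equivalent is the transgene, and its good record in normal fish doesn't cover mutants with little reserve. In fly eyes, the reporter dpp-lacZ is tolerated by controls, yet in a partial knockdown it can stop a normally just sluggish wave of differentiation from starting. Nobody knows how commonly reporters do this, so short regrowth is plausible. But if yours interacts similarly, you could see none, and wrongly decide that the gene launches regeneration.

To settle it, breed four sibling groups: wild type and mutant, each with and without the transgene. Clip them together and measure outgrowth in bright field. Describe the defect from nonfluorescent fish, and assess their Wnt activity through an endogenous target such as axin2. Trust the GFP only if the mutation has the same effect in carriers and noncarriers, with enough regrowth left for worsening to show.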